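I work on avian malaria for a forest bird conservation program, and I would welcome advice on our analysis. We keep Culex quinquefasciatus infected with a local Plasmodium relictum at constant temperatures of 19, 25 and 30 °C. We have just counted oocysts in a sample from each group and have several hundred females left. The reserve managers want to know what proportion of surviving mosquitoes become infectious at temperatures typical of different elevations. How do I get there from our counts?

Use the remaining females for gland dissections, because oocysts show only that infection has established. In laboratory Anopheles gambiae with Plasmodium falciparum, nearly all established infections reach the glands at moderate temperatures, yet most fail at 30 °C. Your species may have different limits, so you cannot borrow those values or assume that every infection succeeds.

1. Dissect 10–60 females per group daily until sporozoite prevalence stops rising. Budget for a much longer series in the cold, where slow development can resemble failure.
2. Model gland positives as binomial with probability p(t) = O × C × F(t). Here O is oocyst prevalence, C is the chance that an established infection ever reaches the glands, and F(t) is the share of successful infections completed by day t.
3. Fit midgut and gland data together, giving each temperature its own C. It should agree with the gland plateau divided by O.
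4. If C drops, follow up at one-degree intervals with larger samples.

Give the managers O × C with its uncertainty, treat survival separately, and explain that fluctuating forest temperatures need their own check.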